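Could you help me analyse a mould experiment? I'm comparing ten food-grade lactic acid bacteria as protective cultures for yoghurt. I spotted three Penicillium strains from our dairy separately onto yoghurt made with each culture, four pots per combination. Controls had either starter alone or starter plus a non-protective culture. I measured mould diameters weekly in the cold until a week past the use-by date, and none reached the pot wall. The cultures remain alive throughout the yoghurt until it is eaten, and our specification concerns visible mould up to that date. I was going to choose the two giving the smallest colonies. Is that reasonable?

Yes, rank them by colony size. That approach causes trouble when a short plate test is used to choose an antagonist for a setting where the fungus's survival may matter. Diameter doesn't distinguish killing from temporary suppression, so in those screens you also replate the mycelium and measure its recovery.

Your mould never gets away from the bacteria, because they stay in the product for its whole life. You have also measured visible growth, the outcome you care about, in the real food for longer than the required period. A culture that holds the mould back for that long meets your specification as well as one that kills it, so you don't need a recovery test.

1. Use the use-by reading as your main endpoint. Enter pots without visible mould as zero diameter, and confirm that all three moulds grew well in the starter-only pots.

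2. For each mould strain, calculate inhibition as 100 × (C − T)/C. Here C is the mean diameter with starter alone, and T is the diameter with the candidate added.

3. Plot all four pots with their mean. Look into any large disagreement, and treat candidates as tied when their differences are small compared with the scatter.

4. Compare each candidate with the non-protective culture, which shows how much reduction comes from simply adding another organism.

5. Keep the three moulds in separate columns and favour cultures that do well against all of them. A good average can conceal one mould that grows freely.

6. Count the pots with any visible mould at the use-by date, since even a small colony fails your specification. Break ties using the time to first appearance and the extra week's reading.

7. Take the best two into a production trial, checking that flavour, acidity and texture remain acceptable.

Report the result as suppression of visible mould during refrigerated shelf life.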